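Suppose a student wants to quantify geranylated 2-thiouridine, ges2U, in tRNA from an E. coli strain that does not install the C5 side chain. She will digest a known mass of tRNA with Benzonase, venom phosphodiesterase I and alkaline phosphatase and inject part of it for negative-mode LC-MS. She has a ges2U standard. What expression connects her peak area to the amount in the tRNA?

The expression follows from tracing the residues from RNA to detector.

1. Let the digested tRNA contain N moles of the target residue. Digestion distributes these among whatever products form, so N = F + X, where F is free nucleoside and X is the amount in other forms.
2. Let v be the fraction of the digest injected. The instrument then receives vF moles of free nucleoside.
3. Assume, as in any external calibration, that the response is linear over the working range and is the same in standards and samples. The peak area is then A = kvF + b, where k and b are the slope and intercept from a dilution series of the standard.
4. Rearranging gives F = (A − b)/(kv). Calibration therefore yields F, and it yields N only when X is negligible.
5. Now consider X. For mnm5s2U and its geranyl and seleno relatives, this digestion leaves a few percent as resistant dinucleotide and an unknown share as a product 154 Da heavier than the nucleoside. With those targets, X has two terms that the free-nucleoside peak cannot reveal. One must monitor all three forms and treat F as a lower bound until the other two prove negligible or are accounted for.
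6. The student's target has the geranyl group but no C5 side chain. For this nucleoside in E. coli tRNA, neither extra form appears. Both terms drop out, leaving N = F.
7. Dividing by the mass m of tRNA digested gives the content, N/m = (A − b)/(kvm). With k in area units per picomole and m in micrograms, the answer is in picomoles per microgram.

She should run her standard curve, integrate the free ges2U peak and report the value from step 7 as the ges2U content of her tRNA.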